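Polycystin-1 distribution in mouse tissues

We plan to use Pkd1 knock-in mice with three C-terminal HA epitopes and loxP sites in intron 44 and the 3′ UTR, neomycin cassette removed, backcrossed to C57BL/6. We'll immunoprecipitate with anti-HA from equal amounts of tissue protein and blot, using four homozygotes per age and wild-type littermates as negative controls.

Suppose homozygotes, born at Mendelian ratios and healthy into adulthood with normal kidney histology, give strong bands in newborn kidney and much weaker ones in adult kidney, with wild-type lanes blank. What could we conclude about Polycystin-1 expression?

Polycystin-1 is developmentally downregulated in the kidney: relative to total protein, it is abundant in newborns and persists at much lower levels in adults.

The blank wild-type lanes establish that the bands are specific, and the knock-in retains the endogenous promoter. Could the tags or loxP sites make the protein unrepresentative? Serious impairment would show in these homozygotes, which have no untagged copy, because losing Polycystin-1 is lethal around or before birth and substantially reducing it causes cysts. Mendelian ratios, healthy adults and normal kidneys make that very unlikely. Both ages also carry the same allele, so the decline can reasonably be taken to reflect native expression.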